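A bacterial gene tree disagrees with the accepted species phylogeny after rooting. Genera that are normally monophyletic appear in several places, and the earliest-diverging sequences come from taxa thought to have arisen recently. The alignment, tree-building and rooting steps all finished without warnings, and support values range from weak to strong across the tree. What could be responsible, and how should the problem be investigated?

The likeliest explanation is a misplaced root on top of real horizontal transfer or hidden paralogy. A wrong root can make recent taxa appear to diverge first, but it cannot by itself scatter several genera across the tree. A run without warnings only shows that the programs finished.

Start by viewing the tree unrooted, with branches below 95% ultrafast or 70% standard bootstrap support collapsed. If the conflict largely disappears, the problem is rooting or weak signal. Long branches at the base suggest attraction to a distant outgroup or a misled midpoint root. Remove the outgroup and those sequences, rebuild, and compare roots from a closer outgroup, MAD and reconciliation. For parsimony rooting, use loss, duplication and transfer costs of 1, 2 and 5, but favour MAD if transfers are numerous, since they pull reconciliation roots toward the tips.

If well-supported conflict remains, count the copies per genome. Multiple copies, or subtrees that each repeat the species phylogeny, point to paralogy. Search the genomes for all homologues, rebuild the whole family and separate the orthologous groups. Transfer is more likely when a sequence nests firmly within an unrelated group, especially if it has nearby mobile elements, unusual composition or different neighbouring genes from those of its relatives.

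Next, check the offending sequences themselves. Fragments, fusions and poorly aligned regions can be seen in the alignment and should be removed or trimmed. Contaminated or misnamed genomes can be caught with CheckM and GTDB-Tk, and a gene on a short contig with odd coverage is suspect. If misplaced taxa share extreme GC content, use protein sequences and a mixture model such as LG+C20+F+G.

Finally, run an approximately unbiased test in IQ-TREE, comparing the best tree with one constrained to keep the genera monophyletic. If the constrained tree is not rejected, the gene offers no firm evidence of conflict. If it is rejected after these checks, the gene probably has its own history, and reconciliation with ALE or GeneRax can estimate the transfers, duplications and losses involved.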